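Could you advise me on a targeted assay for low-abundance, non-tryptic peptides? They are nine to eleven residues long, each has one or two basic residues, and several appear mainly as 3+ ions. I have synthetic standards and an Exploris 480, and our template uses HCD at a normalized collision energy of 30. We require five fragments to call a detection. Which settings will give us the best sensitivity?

Most people would ease the 3+ ions into the low twenties, but that can still be too high. Their charge exceeds their count of Arg, Lys and His, and the spare proton probably makes cleavage easy. Start in the mid-teens, roughly ten units below the 2+ forms, though that gap varies. Do not add energy for your five-fragment rule, since several specific fragments can already be abundant there. Infuse the standards, sweep from 4 to 42 in twos, and maximize each precursor's fifth strongest fragment of at least three residues.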